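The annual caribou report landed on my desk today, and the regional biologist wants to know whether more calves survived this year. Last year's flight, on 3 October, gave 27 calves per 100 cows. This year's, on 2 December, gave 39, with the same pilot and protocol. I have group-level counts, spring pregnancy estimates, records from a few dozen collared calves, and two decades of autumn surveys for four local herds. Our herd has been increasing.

The gain is 12 calves per 100 cows, but the flights are 60 days apart in the season. I cannot treat the later one as conservative. Ratios can climb while calves die, perhaps because mothers are slow to join the groups we spot, and keeping the same pilot would not prevent that.

First, I need our own date slope. I will fit ratio = intercept + b × day of year + c × year, with a random intercept for herd, keeping growth and decline periods separate. I should plot date against year beforehand, because a steady drift in scheduling would make their effects inseparable.

Next, I will take 3 October as my reference, provided the archive covers it, and use the growth slope in adjusted ratio = observed ratio − b × (survey day − reference day). The gain becomes 12 − 60b, so a slope of just 0.2 per day erases it. I will repeat this at both confidence limits, even if b is nonsignificant, and resample groups to include sampling error.

If the archive cannot supply b, I will try scenarios in which two months add anything from a few calves to about 20 per 100 cows, plus a slight decrease. Those sizes rest on observational evidence from one region, but they could easily swallow my 12. If timing and sampling error could explain the gain, I will write that improvement is not established.

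For survival itself, I will divide adjusted calves per cow by the spring pregnancy proportion. This assumes hardly any cows died, and it will run low if barren cows were missed in spring.

Finally, I will check collar survival to the same reference day. Catching only early calves flatters survival, so I will fit a Cox model with collaring date as a proxy for birth date, then average its predictions over the herd's birth-date distribution. I expect only partial agreement, and the collars may still read higher.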